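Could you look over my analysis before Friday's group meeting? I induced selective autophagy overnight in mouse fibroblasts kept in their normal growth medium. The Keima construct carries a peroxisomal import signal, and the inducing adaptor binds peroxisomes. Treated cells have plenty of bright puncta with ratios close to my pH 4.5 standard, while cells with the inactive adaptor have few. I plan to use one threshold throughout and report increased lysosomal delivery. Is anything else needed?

Your plan is sound. Thresholds become misleading when lysosomes are packed with lipid droplets, which can make them less acidic and prompt them to release cargo. You are delivering peroxisomes, so that lipid burden is absent, and your puncta look fully acidic.

Subtract background, outline objects using both channels added together, and compute I560/I440. Apply your single threshold and express the positive area as a share of each cell's Keima area. Compare active and inactive adaptors across independent experiments, and present the difference as increased pexophagy.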